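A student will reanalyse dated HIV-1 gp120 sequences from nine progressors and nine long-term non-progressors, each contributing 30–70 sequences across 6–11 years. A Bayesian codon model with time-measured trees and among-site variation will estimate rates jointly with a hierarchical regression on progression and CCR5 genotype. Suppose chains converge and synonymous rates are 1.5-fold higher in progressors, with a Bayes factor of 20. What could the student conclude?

Let's follow a synonymous change from its origin to our estimate. It arises mostly during reverse transcription, and its lineage must survive to be sampled. It could instead sit in a latent cell and reappear years later, looking too young for its date. If non-progressors yield more archived sequences, their rate falls. That is partly real biology, since time spent dormant lengthens the average generation. For a sampling artefact to produce the whole gap, we would need something like a systematic split between plasma RNA and proviral DNA, which nothing here suggests and the sequence records can show.

Next, the change may be lost or carried along by selection on neighbouring amino acids. The codon model separates the two kinds of substitution, and linked selection does not alter the long-run neutral substitution rate. Transient variants can inflate short-term estimates, but both groups have years of follow-up. Constraints on synonymous sites should be broadly shared.

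Finally, the change lands on a tree, where recombination can make it count twice. That can bias absolute rates, but we would need roughly 50% more inflation in progressors to erase the contrast. With serial samples anchoring divergence in both groups, a modest distortion is likelier. The hierarchy then carries each patient's uncertainty into a comparison of eighteen people.

We can conclude that there is strong evidence of faster synonymous gp120 evolution in these progressors, by about 1.5-fold after accounting for CCR5 genotype, and report the credible interval. This fits more viral generations per year, including less time in latency. It does not directly measure generation time or show that faster evolution causes progression.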